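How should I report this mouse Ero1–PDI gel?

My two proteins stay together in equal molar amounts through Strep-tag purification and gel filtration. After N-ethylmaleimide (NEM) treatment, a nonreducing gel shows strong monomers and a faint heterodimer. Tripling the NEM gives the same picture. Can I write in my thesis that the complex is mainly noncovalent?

Best answer: Not yet, because that procedure can lose most of the linkage. PDI's resolving cysteine, the second in its active site, apparently stays buried, escapes NEM and cleaves the intermolecular disulfide upon unfolding. Extra NEM won't help. Change that cysteine to alanine, testing each site separately, and run the complexes beside wild type. At equal loading, calculate 1 − (nonreduced monomer ÷ reduced monomer). A big increase with unchanged heterodimer mobility implicates that cysteine. Report wild type as a minimum, alongside your 1:1 ratio and the mutant value, which may overstate native linkage.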